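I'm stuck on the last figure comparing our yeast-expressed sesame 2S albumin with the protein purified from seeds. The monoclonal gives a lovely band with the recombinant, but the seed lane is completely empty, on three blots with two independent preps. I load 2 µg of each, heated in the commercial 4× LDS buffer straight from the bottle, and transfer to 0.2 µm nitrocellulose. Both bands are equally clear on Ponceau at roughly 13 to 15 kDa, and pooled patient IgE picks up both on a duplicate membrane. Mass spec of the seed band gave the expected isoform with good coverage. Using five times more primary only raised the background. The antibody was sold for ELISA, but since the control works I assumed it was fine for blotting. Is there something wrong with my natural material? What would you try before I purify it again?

Your seed protein is probably fine. I suspect it isn't reduced, because commercial LDS buffer contains no reducing agent. A monoclonal can miss a nonreduced natural 2S albumin entirely while detecting the recombinant, so neither your control nor success in ELISA validates these blot conditions. The compact disulfide-bonded core may hide the epitope, though the mechanism is uncertain. Patient IgE sees many epitopes, so it would still bind both.

1. Run both proteins with and without fresh 50 to 100 mM DTT, heated for ten minutes at 70 °C, keeping reduced and nonreduced lanes apart. You need both conditions because some antibodies require intact disulfides. Reduction separates the natural protein into chains of roughly 9 and 4 kDa, so look lower, use MES or tricine running conditions, and shorten the transfer. If a seed signal appears with DTT, use reduced samples for the figure, but don't infer relative amounts from the monoclonal's band intensities.

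2. If it stays blank despite visible Ponceau staining, the epitope may be missing from the mature protein. Seeds trim away linker and terminal residues that yeast may retain, and the antibody could even recognize a tag or vector-derived residues. Ask the supplier for the immunogen and epitope, and compare your construct with the mass spec peptides.

3. Alongside the gel, dot both proteins onto nitrocellulose, untreated and reduced. A positive seed dot with a blank Western points to epitope loss during electrophoresis or poor retention of the small chain.

If the seed protein is negative throughout, use a polyclonal against the natural protein, or build the figure on your IgE blot and mass spec. Repurifying is unlikely to help.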